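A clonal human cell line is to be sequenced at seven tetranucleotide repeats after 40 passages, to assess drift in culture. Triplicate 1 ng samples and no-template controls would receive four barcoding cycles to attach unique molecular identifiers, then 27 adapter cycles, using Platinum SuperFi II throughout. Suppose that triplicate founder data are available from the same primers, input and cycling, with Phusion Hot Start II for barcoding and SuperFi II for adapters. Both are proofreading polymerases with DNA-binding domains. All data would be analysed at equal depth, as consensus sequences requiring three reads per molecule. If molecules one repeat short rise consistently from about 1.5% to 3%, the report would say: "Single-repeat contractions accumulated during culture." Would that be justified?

Sampling noise seems an unlikely explanation for your rise. One nanogram contains about 300 copies of each locus, so individual counts will be small, but a consistent doubling across triplicates and seven loci would be hard to get by chance. Matching primers, input, cycling and depth removes several other explanations, and the no-template controls check for contamination.

The harder issue is that polymerase slippage produces the same one-repeat-short molecules as contraction in cells. Your consensus step should remove most slippage from the 27 adapter cycles, because those errors arise after tagging and usually affect a minority of a family's reads. That stage also uses the same enzyme in both datasets.

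Barcoding is different. If the polymerase slips while making the strand that first carries an identifier, every descendant inherits the error, and the consensus reports it as a real allele. Requiring three reads, or thirty, cannot remove it. This is exactly the stage at which your founder received Phusion Hot Start II and your passaged cells would receive SuperFi II.

Could you assume that the two slip equally? Proofreading mainly corrects mismatched ends, whereas a strand displaced by a whole repeat can pair perfectly at its end. DNA-binding domains may reduce slippage, but having one does not make two enzymes in their respective buffers equivalent, and substitution fidelity does not tell you which stutters less. Much of the founder's 1.5% could be barcoding artefact, and an enzyme difference of another 1.5 percentage points is plausible. It would also recur across replicates and loci, just as you describe.

The sentence would therefore not be justified, because real contraction and the enzyme change predict the same result. Rerun founder DNA in triplicate alongside the passage-40 samples, using SuperFi II throughout, and report accumulation only if the increase persists in that comparison.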